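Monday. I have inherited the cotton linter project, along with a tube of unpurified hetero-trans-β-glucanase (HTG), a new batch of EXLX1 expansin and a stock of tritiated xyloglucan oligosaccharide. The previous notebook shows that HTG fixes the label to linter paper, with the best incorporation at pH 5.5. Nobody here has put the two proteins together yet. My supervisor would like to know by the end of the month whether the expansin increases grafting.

Above all, I must cross the expansin treatment with pH in the very first run. Reusing the notebook's best condition is tempting, but 5.5 is where EXLX1 may add nothing detectable, and I would hand over a false negative. I will use 4.5, 5.5, 6.0 and 6.8, which brackets the optimum and covers typical wall pH. Each gets triplicates with and without expansin. I expect most help at the acidic end, although the evidence is slim and this batch could differ.

Storage buffers could shift those values, so I will put an electrode in scaled-up mock mixtures. I also need a time course out to 24 hours to pick an HTG dose and duration that stay linear at all four. I will include both plain paper and paper pretreated with 6 M NaOH, which HTG much prefers.

For each reaction, I will soak 20 mg of paper with 20 µL holding 0.4 µg EXLX1, or its buffer. Next comes 10 µL holding HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). After incubation at 22°C, I will stop it with formic acid.

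Adsorbed label has to come off, which means 12 hours in 6 M NaOH at 20°C and another hour at 100°C. I need alkali-resistant vessels and a face shield for that. Then I can rinse overnight under running water, dry and count.

Once inactivated-enzyme blanks are subtracted, I will plot both the rate ratio and the rate difference against pH. The ratio alone would flatter conditions where HTG is slow.

At a responsive pH, I will check that stimulation climbs through 0, 0.4 and 0.8 µg expansin, and that expansin alone makes no product. Persistence in 16.7 mg/mL BSA would argue against mere blocking of enzyme adsorption. With soluble xyloglucan replacing paper, the effect should disappear. Even then, I can claim nothing about living walls.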